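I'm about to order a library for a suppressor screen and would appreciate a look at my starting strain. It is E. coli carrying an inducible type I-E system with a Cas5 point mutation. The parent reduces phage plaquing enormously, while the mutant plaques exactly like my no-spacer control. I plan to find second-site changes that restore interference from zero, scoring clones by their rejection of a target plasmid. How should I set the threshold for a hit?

Your zero comes from plaques, but your hits will come from plasmid rejection. A weakened complex can give no phage protection yet still impede a plasmid, probably because plaques develop over many infection cycles. Unchanged clones could then pass as suppressors.

Measure the starting strain's plasmid interference before ordering. Induce the mutant, parent and no-spacer control, then prepare at least three independent competent batches of each. Electroporate separate aliquots with about 10 ng of empty vector, a protospacer plasmid with a functional PAM, or its seed-mismatched escape version. Use a compatible backbone.

For each batch, take log10 of empty-vector efficiency divided by target efficiency, then subtract the no-spacer result. Confirm that the parent is near 2 and that escape matches empty throughout.

If the mutant shows a reproducible, target-specific reduction, you are screening for improved activity, and hits must exceed that level and its scatter. Treat it as undetectable only if its confidence interval includes zero and excludes about 0.5. That margin is unvalidated, so repeat borderline measurements.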